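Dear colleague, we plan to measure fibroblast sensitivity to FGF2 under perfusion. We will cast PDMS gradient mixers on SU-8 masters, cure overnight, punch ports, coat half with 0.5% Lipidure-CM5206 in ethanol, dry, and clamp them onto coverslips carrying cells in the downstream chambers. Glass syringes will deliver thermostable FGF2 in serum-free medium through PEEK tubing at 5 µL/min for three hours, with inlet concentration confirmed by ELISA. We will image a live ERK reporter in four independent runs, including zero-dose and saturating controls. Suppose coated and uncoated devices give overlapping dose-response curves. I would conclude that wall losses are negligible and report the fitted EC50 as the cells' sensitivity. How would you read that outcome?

The fitted EC50 depends on how much FGF2 reaches the cells. Adsorption in the glass syringes and PEEK tubing is plausible, but the ELISA covers it, provided samples are taken where the tubing meets the chip. Thermal decay is unlikely to matter for a stabilized variant over three hours, and a protein this large will not dissolve into bulk PDMS as small hydrophobic drugs do.

Beyond the inlet, the dose is unmeasured. Three hours at 5 µL/min delivers 0.9 mL, which at an illustrative 1 ng/mL contains only 0.9 ng of FGF2. As a rough estimate, a square centimetre of channel surface can bind tens to hundreds of nanograms of protein. Without serum to compete, the mixer could remove much of a low dose without ever saturating. The saturating control would still look normal.

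The coating comparison tests this only if Lipidure removes most of the binding. A dried film on untreated PDMS may be patchy or lift under flow. More importantly, it is applied before clamping, so both kinds of device have the same untreated coverslip as their floor. FGF2 is positively charged and binds both glass and the heparan sulfate of cells and their matrix. Overlapping curves could therefore reflect equally large losses, making the cells appear less sensitive than they are.

The overlap would show only that this coating makes no detectable difference. It is fairly certain that it cannot exclude wall losses, although their size is unknown. One addition is warranted: run a uniform concentration near the EC50 through all inlets of both assembled device types, and compare inlet and outlet FGF2 by ELISA, collecting timed fractions into carrier protein over the period used to score ERK. Nearly complete recovery would support the EC50 as the cells' sensitivity. Otherwise, report it as an apparent value that probably overestimates the concentration the cells need.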